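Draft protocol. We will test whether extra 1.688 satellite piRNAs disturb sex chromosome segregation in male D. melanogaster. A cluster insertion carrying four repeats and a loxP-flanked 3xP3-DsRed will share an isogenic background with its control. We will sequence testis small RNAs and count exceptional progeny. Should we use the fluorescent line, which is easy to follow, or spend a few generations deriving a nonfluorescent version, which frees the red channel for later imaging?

Comments. Background variation in nondisjunction is the usual worry, but the isogenic control covers it.

The two options also differ in whether a strong euchromatic promoter remains in heterochromatin. A promoter out of its normal surroundings may send nearby transcripts down a different processing route, and sequencing can't tell whether the products are functional. In the fluorescent line, 3xP3 might therefore give you plentiful 1.688 reads alongside normal segregation, and you would report no effect where one exists.

Retained markers can conceal a cluster insert's effect despite measured overexpression. This is known from a single construct, with no established mechanism, but a few crosses cost little. Make the nonfluorescent version your real test.

1. Cross the validated insertion to a Cre source, recover DsRed-negative chromosomes, and cross Cre out.
2. Verify by PCR that the marker is gone and the repeats remain.
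3. Score parental, marked and excised chromosomes together, and sequence small RNAs from each genotype. Inspect the host cluster's output too, using a marker-free empty insertion to control for any drop.
4. Raise 1.688 RNAs independently from the native array. If you use Kipferl loss, first establish by replicated sequencing that these small RNAs rise in testes of the genotype being scored. It affects other repeats, so it can't stand alone.
5. If missegregation appears only after excision, and the native manipulation agrees, conclude that the marker probably masked it.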